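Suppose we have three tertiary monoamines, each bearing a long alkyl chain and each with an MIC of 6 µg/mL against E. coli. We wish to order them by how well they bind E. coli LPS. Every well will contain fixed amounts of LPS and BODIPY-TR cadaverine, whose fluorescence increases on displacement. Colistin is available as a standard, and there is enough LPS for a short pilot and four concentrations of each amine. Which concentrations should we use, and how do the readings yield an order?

The long chain attached to a single charge makes each amine a surfactant, able to assemble with LPS as well as compete for it. The probe may therefore have three states: bound and dim, free and bright, or crowded into mixed micelles and dim again. The third state is plausible but unconfirmed.

Let their brightnesses be b, f and m. Assume that all probe starts bound, that a fraction d is displaced, and that a share s of this enters micelles. Then

F = (1 − d)b + d[(1 − s)f + sm].

Subtracting the LPS-plus-probe baseline, F0 = b, gives

F − F0 = d[(f − b) − s(f − m)].

The signal is proportional to displacement while s is negligible. At high doses, d levels off while s can keep growing, so the signal falls and rankings can reverse. Because mixed micelles require LPS, neither an LPS-free control nor the pure amine's critical micelle concentration shows that s is small. Clear wells do not show it either. The procedure follows from this.

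1. Sample where d is appreciable and s is probably small. Displacement can be considerable at a quarter of the MIC, and decline can start near twice the MIC. Use one eighth to one times the MIC, here 0.75, 1.5, 3 and 6 µg/mL.
2. Verify that window, since it rests on little evidence and probably shifts with lipophilicity and the amine-to-LPS ratio. Titrate one amine to 24 µg/mL with LPS, then retain the same LPS, probe, buffer and incubation time.
3. Measure Fref with 60 µg/mL colistin and calculate 100 × (F − F0)/(Fref − F0). Colistin sets the scale but, having no downturn, cannot vouch for the range.
4. Attribute any fall beyond replicate error provisionally to quenching. Report those points without fitting them. A peak marks where losses balance gains, so it does not demonstrate saturation.
5. Order the amines at matched molarity on the rising limbs. Lower the doses after an early peak, or keep doubling them if responses are small and still increasing.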